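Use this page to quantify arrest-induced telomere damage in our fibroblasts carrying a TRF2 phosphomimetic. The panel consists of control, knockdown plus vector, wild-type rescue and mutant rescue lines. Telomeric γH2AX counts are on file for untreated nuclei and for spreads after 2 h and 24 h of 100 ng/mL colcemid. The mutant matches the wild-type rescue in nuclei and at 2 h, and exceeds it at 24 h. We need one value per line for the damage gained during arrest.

The ordinary subtraction is appropriate for this panel. It misleads when an allele shortens the roughly four-hour delay before mitotic deprotection, which shows up as extra foci at 2 h despite normal interphase nuclei. This mutant has no early excess, so its 2 h count is a reasonable baseline.

1. Check the routine controls in the existing counts. Knockdown should increase interphase foci, and wild-type TRF2 should bring them down. This shows that the staining detects deprotection and that the rescue works.

2. Average the foci per metaphase for each line, time point and biological replicate. Keep replicates separate, because cells from one culture are not independent experiments.

3. Calculate the gain as the 24 h mean minus the 2 h mean. The early spreads represent damage brought into mitosis, so the remainder estimates damage acquired during arrest. Use spreads for both terms, since intact nuclei differ in detection and in how well sister telomeres are resolved.

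4. Subtract the wild-type rescue's gain from the mutant's gain within each replicate. This gives the effect of the substitution against a matched background.

5. Compare the mutant's gain with that of the control line as well. Abundant wild-type TRF2 dampens even the 24 h response, so the mutant may merely allow what normal cells do.

6. Report each line's average gain with its replicate values, so that readers can see the variation. Describe the phenotype as deprotection requiring prolonged arrest in these fibroblasts. Any further claim about phosphorylation needs the alanine counterpart, because a phosphomimetic alone may simply disrupt the residue.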